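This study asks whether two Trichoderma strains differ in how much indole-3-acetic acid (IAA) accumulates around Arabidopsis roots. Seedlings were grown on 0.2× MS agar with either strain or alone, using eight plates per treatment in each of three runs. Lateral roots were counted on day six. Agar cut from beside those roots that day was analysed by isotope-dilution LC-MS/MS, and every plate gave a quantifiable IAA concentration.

**Suitability of the data.** Separate cultures in rich and dilute media are needed when production in broth is being taken as evidence of production beside plants. Here IAA was measured in the assay agar itself, by a method that distinguishes it from other indoles. The concentrations will therefore be analysed directly.

**Primary analysis.** The plate will be the experimental unit. After routine review of blanks and calibration, we will fit a linear model of log IAA concentration on treatment and run. We will inspect residuals, compare the three treatments using Tukey's adjustment, and back-transform the differences to give ratios with 95% confidence intervals.

**Secondary analysis.** Lateral root counts will be averaged within each plate and analysed with the same predictors. We will then add log IAA to estimate its association with branching within treatments.

**Interpretation.** A higher concentration will be reported as greater IAA accumulation under these co-culture conditions. Either partner could have made it, and an association with branching will not by itself establish cause.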